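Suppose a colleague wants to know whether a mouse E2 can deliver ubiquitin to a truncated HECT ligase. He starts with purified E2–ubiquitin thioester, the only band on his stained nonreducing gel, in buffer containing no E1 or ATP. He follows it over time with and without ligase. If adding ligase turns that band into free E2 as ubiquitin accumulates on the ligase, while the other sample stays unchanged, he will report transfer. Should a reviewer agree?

These bands arise from a single round of discharge. The ubiquitin starts on the E2, and once it leaves, nothing in the tube can activate it again. Loss of the loaded band and gain of ubiquitin on the ligase therefore follow the same molecules from donor to recipient.

A reviewer is right to be wary of truncated HECT ligases in mixtures containing E1, ATP and free ubiquitin. In that setting, at least one can produce a smear with a noncatalytic E2 variant, despite a clean no-E2 lane. A transfer claim from such a mixture needs evidence of charging and a catalytic cysteine mutant that gives no product.

This colleague, however, begins with the isolated thioester and supplies neither E1 nor ATP. The ligase has no other source of activated ubiquitin, and he watches the bulk of his own E2 unload. His ligase-free sample accounts for spontaneous hydrolysis over the same period.

The ordinary reading holds. If the bands change as described, accept his conclusion that this E2 delivers ubiquitin to this ligase construct.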